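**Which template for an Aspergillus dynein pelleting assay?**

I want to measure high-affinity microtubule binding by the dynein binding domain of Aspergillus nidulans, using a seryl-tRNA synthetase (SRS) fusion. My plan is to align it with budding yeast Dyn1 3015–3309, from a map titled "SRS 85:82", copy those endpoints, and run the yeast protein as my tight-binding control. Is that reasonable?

**Best answer**

You would be copying a weak binder. In yeast Dyn1, the 85:82 alignment of the stalk helices comes from 3019–3309. The extra four residues on your map switch it to 89:82, whatever the title claims.

For your control, use yeast 3097–3220 joined directly to SRS's own coiled coil, with 23 residues on the outgoing side, 29 on the return side, and the globular body left in place. Your proposed control binds microtubules approximately nine times more weakly than this graft and also brings in less of the partner She1.

If you want the native stalk, the yeast construct to follow is 3019–3309 with K3077C and A3250C cross-linked. The boundary correction alone delivers only some of the strength, so form the disulfide and use buffers without reducing agents.

These boundaries and effects are for budding yeast, so treat the aligned Aspergillus positions as a design to test. Model your fusion on the graft, and titrate it in the pelleting assay next to the yeast graft.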